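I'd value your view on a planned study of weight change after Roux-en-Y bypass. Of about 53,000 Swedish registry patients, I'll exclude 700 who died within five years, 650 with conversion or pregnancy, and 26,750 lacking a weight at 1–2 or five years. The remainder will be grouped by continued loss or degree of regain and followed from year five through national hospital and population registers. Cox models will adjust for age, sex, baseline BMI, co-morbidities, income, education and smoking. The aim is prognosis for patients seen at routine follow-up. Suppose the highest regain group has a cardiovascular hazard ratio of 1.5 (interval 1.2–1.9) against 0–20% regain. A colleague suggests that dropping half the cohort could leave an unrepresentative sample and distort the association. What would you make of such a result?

A Cox model starting at year five compares subsequent event rates among people who are alive and have a known weight trajectory at that point. National registers then capture outcomes whether or not they keep attending.

Losing half sounds alarming, and non-attenders may well differ in health and regain. But differing on those counts doesn't automatically shift a hazard ratio. Attendance would need to depend jointly on regain and cardiovascular risk, beyond your covariates. Even then, whom would the estimate misdescribe? It would be the whole operated population, whereas you want prognosis for patients who come to follow-up and get weighed. Those are essentially the 24,900 you have kept.

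So I'd take the result as it stands. Among patients with follow-up weights, the highest regain group has about a 50% higher adjusted cardiovascular hazard than those regaining 0–20%, with 20–90% compatible with the data. That makes marked regain a useful prognostic marker in clinic. State the population that way, and give absolute risks by group for counselling.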